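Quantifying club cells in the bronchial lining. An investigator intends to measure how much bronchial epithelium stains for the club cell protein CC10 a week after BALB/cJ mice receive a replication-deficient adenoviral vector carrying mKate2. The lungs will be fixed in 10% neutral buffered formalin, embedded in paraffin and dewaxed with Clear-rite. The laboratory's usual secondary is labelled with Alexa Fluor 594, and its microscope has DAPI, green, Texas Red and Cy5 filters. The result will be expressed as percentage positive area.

The most consequential choice is the dye on the secondary. Although tissue processing might be expected to extinguish a fluorescent protein, mKate2 in mouse bronchial epithelium remains well above background after this treatment. Its excitation and emission peaks, near 588 and 633 nm, lie close to those of Alexa Fluor 594, at 590 and 617 nm. Texas Red filters collect both, so, neglecting autofluorescence:

Apparent CC10 area = true stained area + suprathreshold reporter area − their overlap.

The estimate is inflated by all the bright reporter area that lacks CC10. Raising the threshold fails when the two signals are similarly bright. Excluding reporter cells also fails, because some may be real club cells. Sections already bearing both signals should be replaced with fresh ones.

The procedure is as follows.

1. Allocate the Texas Red channel to mKate2. Try Alexa Fluor 647 for CC10, exciting near 640 nm through the Cy5 filters. Alexa Fluor 488 is an alternative if green autofluorescence is low.

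2. Select reporter-positive and reporter-negative lungs with the same processing and treatment. A vector lacking the reporter provides a good negative, because injury can change autofluorescence.

3. Carry a section of each through every stage, including any antigen retrieval, but omit the antibodies.

4. Image both in the intended CC10 channel, using the planned exposure and threshold and the same display settings.

5. Accept the channel if neither section exceeds the threshold. Signal confined to the positive section is reporter bleed-through, whereas signal in both calls for addressing autofluorescence.

6. Fix the threshold against these controls and stain the study sections. Divide the CC10-positive epithelial area by total epithelial area and multiply by 100.

The investigator should thus replace the usual secondary with an Alexa Fluor 647 conjugate and report CC10 from the channel the controls show to be clear.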